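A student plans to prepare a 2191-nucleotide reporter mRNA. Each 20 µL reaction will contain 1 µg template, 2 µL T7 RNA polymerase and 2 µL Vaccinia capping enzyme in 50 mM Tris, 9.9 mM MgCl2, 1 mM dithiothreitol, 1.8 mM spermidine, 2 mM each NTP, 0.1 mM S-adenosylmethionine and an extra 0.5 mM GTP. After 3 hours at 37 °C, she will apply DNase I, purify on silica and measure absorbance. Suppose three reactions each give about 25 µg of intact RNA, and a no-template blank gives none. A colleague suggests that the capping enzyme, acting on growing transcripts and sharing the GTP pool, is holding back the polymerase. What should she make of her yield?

T7 polymerase builds RNA from the NTPs supplied, so they set a ceiling on yield. At 2 mM in 20 µL, there are 40 nmol of each, or 160 nmol in total. At roughly 320 g/mol per incorporated nucleotide, that could make about 50 µg of RNA if the base composition were even and every nucleotide were used. Real reactions stop short as substrates fall and pyrophosphate accumulates. The capping enzyme works on the 5′ end once it has emerged from the polymerase, using one GTP and one S-adenosylmethionine per cap.

Her 25 µg is therefore roughly half the theoretical maximum, which is a good recovery after silica purification. The replicates agree, and the empty blank shows that leftover nucleotides are not inflating the absorbance.

For the colleague to be right, capping would have to drain the GTP or obstruct elongation. A 2191-nucleotide RNA weighs about 700 kDa, so 25 µg is roughly 35 pmol. Capping all of it takes 35 pmol of GTP out of 50,000 pmol, less than 0.1%, and the extra GTP alone covers this nearly 300 times over. Obstruction is also implausible, because the polymerase moves rapidly away from the 5′ end, and the product is intact.

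She should take about 25 µg per reaction, or 1.25 mg per mL of reaction, as a normal yield for this nucleotide supply. It gives her no reason to blame the capping enzyme or change the protocol.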